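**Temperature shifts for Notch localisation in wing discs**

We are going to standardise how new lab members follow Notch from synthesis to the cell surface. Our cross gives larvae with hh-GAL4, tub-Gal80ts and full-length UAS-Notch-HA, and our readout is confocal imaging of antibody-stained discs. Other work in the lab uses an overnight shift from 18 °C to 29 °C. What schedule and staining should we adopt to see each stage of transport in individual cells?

The overnight shift runs straight past the most useful stage. With this genotype, two hours at 29 °C gives detectable Notch in single, well-separated posterior cells, while it is still in the endoplasmic reticulum (ER). No clones are needed.

1. **Rear larvae at 18 °C.** This keeps Gal80ts repressing GAL4 until you choose to begin.

2. **Prepare unshifted, two-hour and overnight siblings, and fix without a chase.** The unshifted group reveals leak, and the overnight group shows that detection works.

3. **Stain with rat anti-HA 3F10 at 1:500 and anti-Calnexin99 at 1:100.** Early Notch forms puncta that resemble endosomes, and Calnexin identifies them as ER.

4. **Image the full cell height.** The puncta surround the nucleus, so an apical section can make a successful induction look blank.

5. **Decide whether to continue.** Proceed if unshifted discs are blank and pulsed discs contain scattered cells with ER puncta. Correct any unshifted staining first, since older protein would confuse the timing. If nothing stains, check genotype and antibody. Try a longer pulse if only overnight discs stain, or a shorter one if labelled cells merge.

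6. **Pulse fresh larvae, return them to 18 °C, and fix after 0, 1, 2 and 4 hours.** These times span transport. Some Notch reaches the Golgi at one hour, it covers the apical membrane at two, and it is also in endosomes by four.

7. **Identify each compartment with a marker.** Use anti-Golgin84 at 1:100 in place of anti-Calnexin99 for the Golgi, and Rab5-CFP and Rab7-YFP for endosomes, because shape alone is unreliable.

8. **Match the schedule to the question.** The subapical honeycomb does not form within this short chase, so its absence is no sign of failure. To study clearance from that domain, use a 14.5-hour pulse and a 28-hour chase. For delivery to the surface, use the two-hour pulse.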